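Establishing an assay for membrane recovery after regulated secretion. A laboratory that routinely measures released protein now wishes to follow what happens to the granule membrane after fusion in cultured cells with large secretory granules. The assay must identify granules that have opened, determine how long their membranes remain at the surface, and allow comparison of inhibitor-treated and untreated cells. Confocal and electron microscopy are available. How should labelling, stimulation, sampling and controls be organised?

Use two membrane-impermeant tracers, one to mark granules that have opened and another, added later, to test which remain open.

- Stimulate at 37 °C for 2 minutes in fixable green 10 kDa dextran at about 1 mg/ml, then wash out the agonist, keeping the dextran present.
- After chases of 0, 2, 5, 10 and 20 minutes, add red fixable dextran for 1 minute. Rinse briefly in cold buffer and fix in 4% formaldehyde.
- Counterstain for a granule membrane protein to exclude endosomes. Green-only granules have resealed, while red ones were still open during the second pulse.
- Include unstimulated cells, vehicle, and both tracers added together to confirm equal access. Add the inhibitor just after stimulation if it acts quickly; otherwise pretreat and normalise to the number of fusions.

Plot the resealed fraction against time, scoring about 20 cells per condition blind in at least three independent experiments. Open granules can lose dextran during rinsing, so check the timing by live confocal imaging with the dye left in the bath.

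If you also stain the secreted protein, do so after fixation. In endothelial cells, antibody in the bath traps von Willebrand factor and may stall membrane retrieval, particularly when an inhibitor also slows emptying, so a vehicle control would not correct for it.

Granules that flatten into the surface will escape this assay. For these, follow antibody against a luminal membrane epitope, such as CD63 where appropriate, and measure its loss from the surface. At two informative times, use EM with ruthenium red in the fixative to distinguish surface-connected membranes from retrieved ones.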